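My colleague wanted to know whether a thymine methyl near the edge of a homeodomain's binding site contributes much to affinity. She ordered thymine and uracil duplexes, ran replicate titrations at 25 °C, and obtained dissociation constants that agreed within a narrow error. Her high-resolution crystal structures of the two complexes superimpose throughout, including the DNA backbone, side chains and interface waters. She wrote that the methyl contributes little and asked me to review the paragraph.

Most people would start by comparing the thymine and uracil affinities, as she did, and here that is the right analysis.

The comparison can mislead when removing the methyl lets the protein and DNA settle into a different arrangement. New interactions may then repay the lost energy and make a useful methyl look dispensable. With only binding curves available, I would have requested a comparison of cytosine with 5-methylcytosine, along with DNase I footprints of free and bound DNA.

However, she has structures of both complexes, and they match. The DNA has not bent differently, and neither side chains nor waters have moved to form substitute contacts. A structure of the thymine complex alone would not have established this. The additional duplexes and footprints are unnecessary.

She should calculate RT ln[Kd(U)/Kd(T)], using 0.59 kcal/mol for RT, and report the value with the uncertainty from her replicates. That uncertainty sets the size of any contribution she could have missed. Her conclusion that this methyl adds little to binding under these conditions can stand.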